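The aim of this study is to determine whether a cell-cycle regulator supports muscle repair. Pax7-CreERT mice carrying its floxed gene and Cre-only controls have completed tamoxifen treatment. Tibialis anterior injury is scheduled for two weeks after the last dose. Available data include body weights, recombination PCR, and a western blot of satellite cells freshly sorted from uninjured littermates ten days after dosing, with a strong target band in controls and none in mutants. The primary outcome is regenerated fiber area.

The standard design injures once after tamoxifen, and it can miss an effect when protein outlasts its gene in quiescent satellite cells, as CaMKII appears to do for months. Such targets call for a preparatory injury, full repair, and confirmed depletion before a test injury. Here, freshly sorted cells already lack the protein, so one injury suffices and is easier to interpret.

We will therefore injure as scheduled and harvest 14 days later. We will measure whole sections blind to genotype and report the difference in mean fiber area with its confidence interval, counting each mouse as one observation.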